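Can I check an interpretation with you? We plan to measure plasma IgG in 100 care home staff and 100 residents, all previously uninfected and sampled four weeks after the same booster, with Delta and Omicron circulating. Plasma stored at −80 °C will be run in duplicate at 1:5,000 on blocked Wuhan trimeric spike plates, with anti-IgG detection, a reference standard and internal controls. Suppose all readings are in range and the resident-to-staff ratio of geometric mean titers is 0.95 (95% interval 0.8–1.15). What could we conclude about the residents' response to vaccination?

You could conclude that residents reached about the same anti-spike IgG level as staff four weeks after the booster. Your best estimate is 5% lower, and the interval runs from 20% lower to 15% higher, which excludes a large average shortfall such as a halving.

The comparison is sound because both groups share the booster and sampling time, neither has antibody from earlier infection, and in-range readings mean that saturation is not hiding a difference.

With Delta and Omicron circulating, it is natural to question the Wuhan antigen. It would matter if you were estimating neutralization of those variants, since the assay counts non-neutralizing antibodies and Omicron escapes many that neutralize the original strain. But you are asking about the response to vaccination, and ancestral spike is what boosters of that period presented, so it is the appropriate target.

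Report that previously uninfected residents achieved spike-binding IgG titers comparable to those of staff, giving the ratio and its interval.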